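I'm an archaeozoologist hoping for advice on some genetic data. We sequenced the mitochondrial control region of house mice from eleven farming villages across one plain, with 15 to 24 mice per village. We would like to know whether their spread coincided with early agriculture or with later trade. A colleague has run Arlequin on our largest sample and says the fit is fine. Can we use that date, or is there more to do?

Hold that date until you have seen the mismatch distributions. The spatial model can pass while fitting only the larger of two nonzero peaks, so another village with the same history might suggest a different era.

Start by comparing observed and modelled curves in every polymorphic village. Add a pooled plot for the plain, since even your largest sample could lack a peak by chance. Trust pooled peaks only if they also turn up within villages. One shared peak with a good fit justifies τ and its bootstrap interval.

Should two keep appearing, leave the estimates unaveraged and simulate one versus two spatial expansions with your sample sizes, 1,000 times each. Examine the means, 95% envelopes and individual runs. Then date each supported peak as mode × g/(2μL), for generation time g in years, per-site rate per generation μ, and length L.

Give ranges, because halving the rate doubles the age. The two-wave interpretation is only lightly tested, and your peaks could reflect lineages that diverged before reaching the plain. Map the haplotype groups and add nuclear markers before linking either to archaeology.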